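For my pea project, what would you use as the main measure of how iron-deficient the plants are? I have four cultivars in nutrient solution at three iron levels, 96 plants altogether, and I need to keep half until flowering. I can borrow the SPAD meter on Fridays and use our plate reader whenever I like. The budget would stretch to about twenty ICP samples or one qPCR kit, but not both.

I'd use SPAD on the youngest fully expanded leaf every Friday. It tracks iron chlorosis well and lets you follow all 96 plants without harvesting any. Average four readings per plant and compare each cultivar with its own iron-sufficient control, since their natural greenness differs.

On the harvested half, use the plate reader for root ferric reductase activity, which can reveal a response before leaves yellow. Extracted chlorophyll can also cover a missed Friday.

Spend the money on ICP, since qPCR is mainly useful for questions about mechanism. Four cultivars at the lowest and highest iron levels, with two independent pools of washed young leaves each, take sixteen samples. Treat these as supporting evidence, because yellow leaves can still contain plenty of iron.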